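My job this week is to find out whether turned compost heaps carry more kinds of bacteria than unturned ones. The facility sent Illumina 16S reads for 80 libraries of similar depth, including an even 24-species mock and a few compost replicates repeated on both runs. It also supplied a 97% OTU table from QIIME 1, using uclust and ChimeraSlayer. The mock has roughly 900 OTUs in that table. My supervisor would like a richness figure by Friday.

I should filter mildly, judge the filter on the compost too, and fix a bloated mock through the pipeline. Forcing the mock down to 24 with a higher cutoff would spare its abundant members while sacrificing rare compost taxa.

First, I'll remove PhiX and other non-16S reads ahead of clustering and chimera checking, then drop OTUs with only one or two reads overall.

Second, I'll provisionally remove OTUs whose summed count is below 0.00005 × total reads. With 80 libraries, an OTU unique to one needs 80 × 0.005% = 0.4% of that library, which is already demanding.

Third, with heap labels concealed, I'll tabulate retained OTUs for every library at 0.001%, 0.0025%, 0.005% and 0.01%. I'll stay at 0.005% unless it removes credible OTUs abundant in a few heaps, in which case I'll lower it.

Fourth comes the step likely to matter most. I'll confirm all 24 members and align segments of the surplus sequences to their references. Mosaics mean chimeras, which can slip through when parents are closely related or number more than two. Matches to compost libraries suggest contamination. If the mock remains several-fold too rich, as I expect with uclust, I'll follow up contamination, switch everything to UPARSE and repeat the filtering. Leftovers after that often reflect cross-contamination.

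Fifth, I'll estimate leakage from foreign reads in the mock and distrust trace detections. A whole-table filter cannot remove reads leaking from abundant OTUs.

Finally, I'll rarefy to a common depth and see whether the turning effect persists at each cutoff. Friday's figure will show relative richness among samples sharing primers, platform and processing.

The 0.005% value is only a convention, and labs disagree about whether light filtering is enough. Comparing the mock and compost replicates between runs will show how repeatable mine is, though not how many real taxa I lost.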